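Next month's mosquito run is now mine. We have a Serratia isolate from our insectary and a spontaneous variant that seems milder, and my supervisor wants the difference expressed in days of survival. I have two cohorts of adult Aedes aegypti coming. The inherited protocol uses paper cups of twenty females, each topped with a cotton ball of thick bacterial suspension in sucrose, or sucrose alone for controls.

The most important change is to add water. As written, exposed females have nothing clean to drink, so their lifespans would partly measure deprivation. The control hides this because its sucrose is also a clean water source. Deprivation might take a few days from the parent group and closer to two weeks from the milder group, shrinking the very difference I have to report.

First, I will set out two cotton feeders per cup, controls too: 10% sucrose with the assigned bacteria or none, and sterile water. They must sit too far apart to wick.

Second, the water stays for the whole run, with a fresh feeder daily. All sugar feeders get renewed together. Exposed cups get no clean sugar, which would let the females skip the bacteria.

Third, I will split each cohort so that both strains and the control also have cups without water. Should emergence be poor, those are the cups I will drop.

Fourth, I need to know that females with water still become infected. Spare cups in both conditions will supply about six guts per group for selective plating at 24 to 48 hours. I want at least four positive in each exposed group and none in controls. A later count will check for clearance.

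Fifth, I will take median survival with water minus median survival without for each treatment, and test the strain-by-water interaction in a survival model accounting for cup and cohort. Each condition gets its own reported result.

If excess deaths continue despite water, thirst alone is unlikely. If water helps at similar gut loads, I will suspect water stress, but falling loads would leave lower exposure or clearance open.

My expected sizes are only loosely supported, and our humidity and schedule could change them. I also would not extend the answer to low doses or larvae.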